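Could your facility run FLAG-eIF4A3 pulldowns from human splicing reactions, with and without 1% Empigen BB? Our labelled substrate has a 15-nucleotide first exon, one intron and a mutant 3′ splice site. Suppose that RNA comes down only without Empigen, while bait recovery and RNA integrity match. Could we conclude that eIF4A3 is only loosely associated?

Most people would worry that the detergent had spoiled antibody binding, but equal bait recovery excludes that.

You are using a harsh wash to classify an interaction, which can mislead when part of an assembly is physically trapped. Exon junction complexes are such a case. MAGOH–Y14 locks eIF4A3 around RNA, so even indirectly bound Y14 recovers RNA in Empigen without crosslinking.

That resistance requires a place to clamp, 20–24 nucleotides upstream of the junction. Your first exon is too short to provide one, so there is no deposited complex to survive. The ordinary reading therefore holds. We will run the two conditions as requested, and you could report that result as loose recruitment, probably through spliceosomal proteins.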